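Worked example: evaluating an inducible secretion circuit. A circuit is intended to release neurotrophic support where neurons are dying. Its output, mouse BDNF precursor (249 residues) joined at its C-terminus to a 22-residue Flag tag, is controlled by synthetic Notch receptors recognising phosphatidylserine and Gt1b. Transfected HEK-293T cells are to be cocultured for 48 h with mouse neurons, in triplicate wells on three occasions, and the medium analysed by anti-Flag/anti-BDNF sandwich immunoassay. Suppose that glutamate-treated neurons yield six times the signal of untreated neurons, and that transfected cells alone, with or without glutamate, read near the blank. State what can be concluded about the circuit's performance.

Synthetic Notch receptors release a transcription factor when they engage surface-bound ligand. Here, phosphatidylserine signals a dying cell and Gt1b marks neuronal membrane. The sandwich assay requires Flag and BDNF on the same molecule, so native BDNF released by injured neurons is not counted. The near-blank readings from transfected cells alone show that the circuit has little leak and that glutamate does not trigger it directly.

Might the tag spoil the BDNF? Short C-terminal tags are generally compatible with BDNF secretion and activity, and this product is reaching the medium. The same tag is also present in every condition, so it cannot create the sixfold difference. An effect on receptor binding would bear on a later test of neuronal protection, but would not change this measurement of release.

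The circuit therefore performs as an inducible secretion system. It is nearly silent without neurons, and over 48 h it releases about six times as much tagged BDNF in response to glutamate-injured neurons as it does with untreated neurons.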